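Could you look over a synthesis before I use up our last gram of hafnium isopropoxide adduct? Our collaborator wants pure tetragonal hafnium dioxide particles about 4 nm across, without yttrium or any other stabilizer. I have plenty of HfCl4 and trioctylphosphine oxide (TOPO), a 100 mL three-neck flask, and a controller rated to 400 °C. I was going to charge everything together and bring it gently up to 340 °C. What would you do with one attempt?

Get the TOPO to 340 °C before either precursor touches it. Warming them together gently would spend your reagent on monoclinic rods, most likely because crystals start forming at lower temperatures. Premix 0.95 g of your adduct with 0.64 g of HfCl4 in the glovebox. Add this all at once to 10 g of hot, degassed, rapidly stirred TOPO under an argon counterflow, using a hood and shield. That should give tetragonal dots near your target size, which you can confirm by diffraction. If your collaborator prefers them a little smaller, addition at 390 °C preserves the phase.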